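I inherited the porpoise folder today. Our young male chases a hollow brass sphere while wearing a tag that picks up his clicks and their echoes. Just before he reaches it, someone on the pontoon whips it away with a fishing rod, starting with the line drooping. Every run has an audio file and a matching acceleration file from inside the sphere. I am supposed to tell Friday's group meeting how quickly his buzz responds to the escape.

What could he actually hear? Straightening that drooping line and spinning the sphere will shake the sensor while leaving the echo almost unchanged. Counting from there could add roughly 100 ms, about as much as the reaction itself.

I will therefore stack his echo envelopes click by click and follow the sphere's range. Where closing turns sharply into opening, the trace makes a V, and its point is my zero for timing click-interval changes. The acceleration files will tell me how hard each pull was.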